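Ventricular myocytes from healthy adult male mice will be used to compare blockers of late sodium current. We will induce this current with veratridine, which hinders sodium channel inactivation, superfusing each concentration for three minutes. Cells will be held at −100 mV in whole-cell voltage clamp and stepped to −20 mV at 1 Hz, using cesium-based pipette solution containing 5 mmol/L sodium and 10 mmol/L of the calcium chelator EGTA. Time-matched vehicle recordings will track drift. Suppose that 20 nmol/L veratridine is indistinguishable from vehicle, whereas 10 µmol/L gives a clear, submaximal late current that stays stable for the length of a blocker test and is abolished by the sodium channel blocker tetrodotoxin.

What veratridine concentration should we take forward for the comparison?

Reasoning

A blocker comparison needs an induced current large enough for partial inhibition to be measured. At 20 nmol/L you have nothing above vehicle, so percentage block would amount to dividing noise by a value near zero. That leaves the question of whether anything makes 10 µmol/L misleading.

The most obvious risk is sodium and calcium overload. In an intact, paced myocyte, persistent sodium entry prolongs the action potential and reduces calcium extrusion through sodium-calcium exchange, which can cause spontaneous activity and contracture. Your cells, however, are voltage clamped, so they cannot fire afterdepolarizations. The pipette continually pulls internal sodium toward 5 mmol/L, while 10 mmol/L EGTA buffers a sustained calcium rise. The current's stability over a full test supports the view that these protections are sufficient.

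Another possibility is that the apparent late current is leak or flows through other channels. Cesium suppresses potassium currents, and a poor seal would not be repaired by tetrodotoxin, so abolition by that blocker points firmly to sodium channels. Veratridine also binds preferentially to open channels, which could make its effect build with repeated pulses and mask inhibition. But you pulse at a fixed rate, the response holds steady, and time-matched vehicle recordings cover the remaining drift.

Finally, too strong a stimulus could make blockers look weak by driving nearly every channel into the modified state. Your response is submaximal, which argues against that. The potencies will still describe veratridine-modified channels at your holding potential and frequency, but that would be true at any effective concentration, and every blocker faces the same conditions.

Take 10 µmol/L veratridine forward with the protocol you describe. Given those results, I am confident that it provides a suitable current for comparing your blockers.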